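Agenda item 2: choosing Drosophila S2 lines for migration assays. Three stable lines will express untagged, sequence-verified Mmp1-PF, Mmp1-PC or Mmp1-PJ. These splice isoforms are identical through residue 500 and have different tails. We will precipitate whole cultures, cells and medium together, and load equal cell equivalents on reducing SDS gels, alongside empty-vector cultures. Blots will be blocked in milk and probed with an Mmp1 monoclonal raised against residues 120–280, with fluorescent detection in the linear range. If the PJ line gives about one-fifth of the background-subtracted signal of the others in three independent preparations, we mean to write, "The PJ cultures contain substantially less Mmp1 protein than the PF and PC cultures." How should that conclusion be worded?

A western blot compares amounts fairly when the antibody recognises each protein equally and each protein has the same chance of reaching the membrane. Those conditions are easiest to meet when the same protein is in every lane. Here we have three isoforms, so it is worth checking whether their tails could upset either condition.

Start with recognition. The antibody was raised against residues 120–280, well inside the region that all three share, and the constructs have been sequence-verified. In a folded protein, a tail might cover a distant binding site, but SDS and reducing agent unfold the protein before the antibody meets it. Removing the propeptide or clipping the tail should also leave that site intact, although the band may move.

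Next, think about where the protein goes. Different tails can leave one isoform attached to cells while another is released into the medium. That would be a serious problem if you collected only one fraction. You are precipitating both together, so a change of location does not take protein out of the sample. Differences in precipitation or transfer are possible, but proteins sharing 500 residues are unlikely to differ fivefold for those reasons.

The remaining measurement questions are covered by the design. Empty-vector cultures account for the cells' own Mmp1, equal cell equivalents give a common basis for comparison, and linear detection makes the ratio meaningful. Three independent preparations make a loading accident implausible. The lines could certainly differ in transgene copy number, synthesis or degradation, but each of those would explain a real difference in amount. Your sentence describes the cultures and makes no claim about the cause.

You can confidently keep the conclusion as written and add the size of the difference: "The PJ cultures contain substantially less Mmp1 protein than the PF and PC cultures, about one-fifth as much per cell equivalent in three independent preparations."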